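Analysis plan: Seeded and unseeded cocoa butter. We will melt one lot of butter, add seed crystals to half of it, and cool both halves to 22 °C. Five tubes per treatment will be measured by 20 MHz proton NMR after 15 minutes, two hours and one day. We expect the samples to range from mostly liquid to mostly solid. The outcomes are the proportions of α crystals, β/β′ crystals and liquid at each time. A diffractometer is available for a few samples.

The β/β′ signal has both oscillating and non-oscillating parts, which one damped sinc describes poorly. A three-term fit can therefore credit the leftover signal to α, so we will use range-restricted distributions.

Each acquisition will comprise 100 µs of FID and CPMG echoes extending through liquid relaxation. Non-negative least squares will estimate amplitudes only. The α basis will be 20 functions exp[−½(t/T)²], limited to 11–13 µs. The β/β′ basis will combine 40 functions exp[−½(Bt)²]·sin(At)/(At), with A from 0.145 to 0.190 rad/µs, and 100 exponentials from 17 to 45 µs. Semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) will have 100 exponentials apiece. Exponential grids will be logarithmic and the others linear. B will be fixed beforehand from a well-tempered reference. Class sums will be normalised to the total, with semisolid shown separately.

As a check, we will freely fit each FID to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), keeping parameters positive, and calculate M₂ = 1/T² + A²/3. Values near 0.007 µs⁻² indicate α, and 0.014–0.016 µs⁻² indicate β/β′. Supporting evidence is thin, so fractions will be treated as semi-quantitative and compared with diffraction.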